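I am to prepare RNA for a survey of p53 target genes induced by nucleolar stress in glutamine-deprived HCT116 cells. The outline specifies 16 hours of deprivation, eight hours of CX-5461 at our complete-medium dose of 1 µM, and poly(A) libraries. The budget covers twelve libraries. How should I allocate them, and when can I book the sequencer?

Everything I spend hangs on a dose carried over from different conditions. When sensitivity drops, a once adequate stimulus can yield nothing but background. I recall that in Chlamydia, omitting tryptophan can leave a transcript's far end undepleted although harsher starvation depletes it, probably because the milder shortage falls below a threshold.

My equivalent would be twelve libraries that all resemble vehicle, and a false claim that these genes cannot be induced. Without glutamine, 1 µM can leave even pre-rRNA unchanged, with p53 flat despite ongoing uL5 and uL18 synthesis. The cause is unknown, but roughly 10 µM can restore both responses.

I'll first pilot vehicle, 1, 3 and 10 µM in both media, reading pre-rRNA and p53 against matched vehicles. I'll add γH2AX, since DNA damage would muddy the gene list. Once I know the lowest dose that moves both readouts without glutamine, I'll book six independent pairs of vehicle and that dose.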